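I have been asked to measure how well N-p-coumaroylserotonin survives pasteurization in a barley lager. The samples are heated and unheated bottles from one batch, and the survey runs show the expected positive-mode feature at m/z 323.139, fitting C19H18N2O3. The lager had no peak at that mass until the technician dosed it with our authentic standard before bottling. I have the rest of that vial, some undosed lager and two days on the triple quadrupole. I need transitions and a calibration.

A precursor mass cannot show which side of an amide bond carries an oxygen, but the acyl fragment can. That matters when a name has been inferred for an unknown. In beer from Fusarium culmorum-infected malt, for instance, this mass can follow serotonin and resemble coumaroylserotonin while giving cinnamoyl at 131.050 instead of 147.044, with the extra oxygen on the amine. There I would have to build transitions from the sample.

My peak, however, came out of our own vial, and the lager had nothing at that mass beforehand. Its identity is already known, so tuning on the standard is correct and I have no unknown to assign. I will proceed in the ordinary way.

1. I will infuse a dilute solution of the standard in positive mode and adjust the source for 323.1.
2. I will optimize the collision energy for 323.1 → 147.04 as the quantifier, then take a second strong, clean fragment from the standard as the qualifier.
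3. I will inject the standard on the column to establish its retention time and ion ratio, and run undosed lager as the matrix blank.
4. I will prepare calibrants in undosed lager, covering the range from well below the dose to somewhat above it. Processing them like the samples will account for extraction losses and ion suppression.
5. I will run replicate heated and unheated bottles in random order, with blanks and quality controls between them, and integrate the peak that matches the standard's retention time and ion ratio.
6. I will calculate the percentage remaining as 100 times the mean heated concentration divided by the mean unheated concentration, and report the variation between bottles.

Because the calibrant and the analyte are the same substance, I can report actual concentrations under the name N-p-coumaroylserotonin.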